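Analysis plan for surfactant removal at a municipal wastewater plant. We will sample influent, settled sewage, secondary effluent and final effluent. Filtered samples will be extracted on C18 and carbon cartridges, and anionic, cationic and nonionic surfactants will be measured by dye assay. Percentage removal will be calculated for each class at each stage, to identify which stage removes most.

Pooling both eluates before drying would save assays, but it depresses all three readings in certain estuarine water, sometimes concealing cationics. Wastewater may behave similarly, and low effluent readings would exaggerate removal. We will therefore dry each eluate separately, run all three assays on each, and sum the blank-corrected results before calculating removal. Cationic totals will count as lower bounds where anionics occur. Each stage will keep separate eluates unless identical replicates and blanks, processed both ways and redissolved in equal volumes, give detectable, matching results for every class.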